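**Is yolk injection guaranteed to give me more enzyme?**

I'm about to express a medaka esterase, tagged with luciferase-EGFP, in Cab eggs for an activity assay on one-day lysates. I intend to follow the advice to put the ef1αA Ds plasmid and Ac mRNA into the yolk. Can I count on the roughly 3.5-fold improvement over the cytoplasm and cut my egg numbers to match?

A lysate reading adds up active protein from everywhere in the egg, so it can be high even when the embryo's own cells make little. After yolk injection, the fluorescence sits mostly in the yolk, and the extra activity probably comes from outside the embryo proper.

Your starting point is right, but that multiplier belongs to plain luciferase-EGFP. Medaka 5′-nucleotidase fusions can also be made in active form this way, which is encouraging without telling you how much esterase you will get.

Measure it on a few clutches. Use 10 ng/µL plasmid with 100 ng/µL Ac mRNA, giving some one-cell eggs 2–4 nL in the yolk and their siblings an identical volume in the cytoplasm. Leave a third set alone to reveal the egg's own esterase activity. After a day at 28°C, lyse the fluorescent eggs whole, along with the controls. Compare esterase activity above background per egg injected, which allows for the somewhat higher mortality after yolk injection. Ignore the fraction that glow, as it will be high even with poor yields.

Stay with the yolk if it wins, and set your egg numbers from your own figure.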